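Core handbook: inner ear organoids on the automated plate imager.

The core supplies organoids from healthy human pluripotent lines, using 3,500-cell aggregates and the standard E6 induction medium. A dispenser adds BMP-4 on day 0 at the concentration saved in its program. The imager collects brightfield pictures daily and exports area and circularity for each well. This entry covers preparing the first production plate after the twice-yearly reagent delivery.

1. Reset the dispenser to whichever dose of the new BMP-4 yields a day 3 outer epithelium nearest 36 µm. The saved value generally suits different healthy lines, but a new lot can reportedly change the requirement sixteenfold.

2. To find that dose, fill seven rows with 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL, using ten aggregates per row. A narrow series can miss the answer.

3. Open the day 3 images, because later ones may be too dense to show the layer. Ignore the exported area and circularity, which are unreliable across lines.

4. Using the objective's micrometer calibration, measure the layer at three points per aggregate. Average by well and then by row to even out local variation.

5. Read thick layers as underdosing and thin layers as overdosing. The standard deviation is about 6 µm, making 30 to 42 µm an informal working range.

6. Stain for vesicles with CDH1, TFAP2A, SOX10, SOX2 and SIX1 around day 21. Findings in other labs are mixed, so the target needs local confirmation.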